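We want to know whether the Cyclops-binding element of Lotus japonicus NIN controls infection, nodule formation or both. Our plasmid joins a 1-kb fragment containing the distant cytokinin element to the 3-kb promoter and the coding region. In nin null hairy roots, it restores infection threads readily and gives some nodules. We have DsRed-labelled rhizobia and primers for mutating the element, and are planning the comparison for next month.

The 1-kb fragment leaves only about 500 bp of flanking DNA in total around the 472-bp conserved core, and that can change the answer.

Consider how a rescue score arises. In a simple model, a process occurs when NIN activity in the relevant cells, A, reaches a threshold, T. A mutation removes an amount D, so the process fails when D > A − T. Failure therefore depends on the construct's spare capacity as well as on the motif. Each process has its own margin, which is why good thread rescue can conceal marginal nodule rescue.

With 1 kb, expect infected nodules on only about half as many root systems as with 5 kb. Mutating the element in that weak construct removes both threads and nodules. With 5 kb, threads are still lost, but nodules can form. The threshold model is only a guide, since it is unresolved whether the flanks supply binding sites or favourable spacing. The procedure follows from the need for a margin.

1. Amplify about 5 kb, comprising the core, roughly 2.4 kb upstream and 2.2 kb downstream, and fuse it to the 3-kb promoter. This is the decisive change.

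2. For each process, calculate rescue as positive transgenic root systems divided by all transgenic root systems scored. Confirm that the intact construct approaches wild type, then build the mutation on it.

3. Count total and DsRed-positive nodules separately, and confirm by sectioning. The difference measures organogenesis without infection.

4. If a mutation removes several processes, retest with a longer fragment before calling the motif essential for all.

5. Cross-check infection effects in a mutant that forms nodules but is defective in infection, if available.

The evidence is limited to this locus in hairy roots, and 5 kb is not a proven minimum. Test the endogenous site before claiming absolute necessity, because some threads can still form when the native element is deleted.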